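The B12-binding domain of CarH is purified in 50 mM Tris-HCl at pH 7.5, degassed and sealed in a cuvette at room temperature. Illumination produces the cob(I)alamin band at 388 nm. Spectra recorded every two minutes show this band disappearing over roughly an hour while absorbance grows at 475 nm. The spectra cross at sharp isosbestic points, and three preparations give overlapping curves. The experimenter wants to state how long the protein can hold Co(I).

Such curves arise when Co(I) is converted to Co(II) at a rate that depends on both the protein and the solution around it. CarH-bound Co(I) decays faster in Tris than in phosphate, even without air, so a Tris measurement understates what the protein can sustain. Isosbestic points indicate a clean conversion, and replicates show that it is repeatable. Neither can expose a buffer effect shared by every sample. The essential step is therefore to change the buffer.

1. Exchange the protein thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, a reasonable but unoptimised recipe. Dilution is insufficient, because a tenfold dilution leaves 5 mM Tris.
2. Run a Tris sample alongside it, matching pH, ionic strength, temperature, degassing and illumination.
3. Record the loss at 388 nm and the growth at 475 nm. If the decay is exponential, fit A(t) = A∞ + ΔA·exp(−kt), where A∞ is the final absorbance and ΔA is the amplitude. The half-life is ln(2)/k.
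4. If the rates differ, add increasing amounts of Tris to phosphate samples. A rate that rises with concentration implicates the added component.
5. Freeze samples at intervals for EPR. Co(I) is silent, so the Co(II) signal should grow as the 388 nm band falls.
6. Inspect the product before blaming air. Oxygen takes this Co(I) rapidly to Co(III), which absorbs at 352–359 nm, and also oxidises Co(II). Persistent Co(II) argues against a substantial leak, although trace oxygen remains possible.
7. Report each half-life with its buffer, concentration, pH and temperature. Treat even the phosphate value as a lower bound on what the protein can sustain.

The evidence covers only two buffers and two forms of CarH. Tris might react directly, carry an impurity or alter the protein. No general correction factor is established, so the gain must be measured.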